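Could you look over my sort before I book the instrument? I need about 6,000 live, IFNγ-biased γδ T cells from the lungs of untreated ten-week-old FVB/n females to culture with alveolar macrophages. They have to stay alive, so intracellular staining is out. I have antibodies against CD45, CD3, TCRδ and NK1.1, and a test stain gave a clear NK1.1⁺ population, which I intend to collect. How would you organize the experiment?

Add a CD27 antibody and collect CD27⁺ cells, whatever their NK1.1 signal. NK1.1 favors CD27⁺, IFNγ-biased γδ cells in C57BL/6J mice, but in FVB/n it favors CD27⁻, IL-17-biased cells, especially the Vγ6⁺ cells that form the largest lung subset. Your clear population would probably give the macrophages mostly IL-17-biased partners.

1. Run a pilot that includes CD27 and PD-1. Plot NK1.1 against CD27, with a C57BL/6J lung alongside if you can get one.
2. Work out how many lungs to pool. Expect roughly 5,000 sorted γδ cells per lung, with only a minority being CD27⁺. Divide your target by the pilot's CD27⁺ yield per lung, and allow extra for checks.
3. Gate live, single lymphocytes that are CD45⁺, CD3⁺ and TCRδ⁺.
4. Place the CD27 boundary using a fluorescence-minus-one control, which contains every stain except CD27.
5. Collect all CD27⁺ cells, and save CD27⁻ cells as your IL-17-biased comparison. Demanding NK1.1 as well has no demonstrated benefit in FVB/n, wastes scarce cells and may concentrate Vγ6⁺ contaminants.
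6. Check that the CD27⁺ tube holds few CD3-bright, PD-1-high cells, since these suggest Vγ6⁺ carryover.
7. Give spare cells from both tubes three hours with PMA, ionomycin and brefeldin A, then stain for IFNγ and IL-17A.

If you need better purity, Ly6C is worth testing, because Ifng and Tbx21 transcripts concentrate in the Ly6c2-expressing part of the CD27⁺ population. Repeat step 7 on the cells that gate keeps and rejects before adopting it. Avoid NKG2D, which is higher on CD27⁻ cells in both strains.

The evidence for the strain difference is limited, so your pilot matters. Within the FVB/n CD27⁺ gate, neither NK1.1 fraction is known to secrete more IFNγ. Describe your product as enriched, and remember that some CD27⁻ cells express Ifng too.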